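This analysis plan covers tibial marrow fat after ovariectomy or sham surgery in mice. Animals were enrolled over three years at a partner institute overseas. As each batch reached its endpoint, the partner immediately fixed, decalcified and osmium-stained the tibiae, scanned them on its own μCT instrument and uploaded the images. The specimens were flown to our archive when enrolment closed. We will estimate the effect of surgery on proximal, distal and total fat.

Every tibia was imaged promptly, before storage or travel. Proximal rupture and marrow loss, a concern in bones scanned after years in buffer and a flight, therefore give us no reason to depart from routine analysis.

We will contour each cavity blind to surgery, divide it at the tibia-fibula junction and apply one osmium threshold throughout. Fat volume will equal voxel count × voxel volume, and fat percentage will equal 100 × fat volume / marrow volume. All bones will contribute to the proximal, distal and total comparisons.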